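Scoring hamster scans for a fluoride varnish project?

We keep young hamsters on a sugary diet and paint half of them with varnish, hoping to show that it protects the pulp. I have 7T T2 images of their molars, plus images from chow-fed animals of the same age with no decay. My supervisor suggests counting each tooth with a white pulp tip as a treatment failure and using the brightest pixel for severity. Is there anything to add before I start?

Best answer: Look at your decay-free animals before counting anything. If their horns are white too, your rule would call healthy teeth failures. That is what happens in young rats, where sound horns and those under moderate caries look alike. The brightest pixel is also a poor guide, because advancing inflammation widens the bright area without detectably raising its peak, and the worst inflammation, at an exposure, looks dark. Follow each tooth through neighboring slices, recording spread beyond the horn and dark patches. Transfer to hamsters is unproven, so check those scores against stained sections.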